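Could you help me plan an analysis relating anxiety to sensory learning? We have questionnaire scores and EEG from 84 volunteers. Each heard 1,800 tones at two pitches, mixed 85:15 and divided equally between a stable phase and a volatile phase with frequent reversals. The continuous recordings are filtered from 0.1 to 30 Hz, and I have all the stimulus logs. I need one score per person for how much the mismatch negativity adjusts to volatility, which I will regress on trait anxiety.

Your regression depends on the precision of that score, so begin by retaining enough trials. Require only two identical preceding tones.

The conventional five would leave about 60 trials per tone type and phase before cleaning. That is plenty for the overall mismatch negativity, but its change between phases is smaller and has about twice the error. Drift passing your filter adds further noise. Noisy scores weaken correlations, so a real link with anxiety could disappear.

1. Before viewing results, register the two-tone rule as primary and the five-tone rule as a sensitivity analysis. Fix the filter too. Stronger drift removal may help precision, but aggressive high-pass filtering can distort components.
2. In both phases, mark every pitch change following at least two identical tones as a deviant. Mark each run's third tone as a standard.
3. Reject artefacts and count the four cells for each volunteer. Before rejection, expect about 900 × (0.85² × 0.15 + 0.15² × 0.85), or 115, deviants per phase. This cuts error by almost 30% relative to five tones.
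4. Measure mean amplitude in a prespecified window that includes central electrodes and latencies around and just before 200 ms.
5. Calculate the score as stable (deviant − standard) minus volatile (deviant − standard). Its standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count.
6. Regress the scores on anxiety and report the slope with its confidence interval.
7. Repeat with preceding run lengths matched between phases to see whether local repetition explains the result.
8. Repeat with five tones. A similar slope with a wider interval points to lost power.

The evidence for two tones concerns the phase effect in young men in a single paradigm. It does not establish an optimum, so report both versions.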